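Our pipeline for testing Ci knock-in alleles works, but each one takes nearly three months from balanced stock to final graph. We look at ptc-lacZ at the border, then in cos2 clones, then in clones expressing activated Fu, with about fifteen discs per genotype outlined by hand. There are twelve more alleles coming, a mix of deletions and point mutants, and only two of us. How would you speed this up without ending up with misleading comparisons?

I'd run the alleles in overlapping batches, set up the three assays in parallel, and automate most of the outlining. Fly generations probably account for most of the three months, so reorganising the crosses should save more than cutting disc numbers.

1. Build shared tester stocks once. Put as much as possible of the FLP, FRT, cos2, Gal4, UAS and reporter machinery into them, so each allele needs the fewest possible crosses. Start stock building for all twelve now and keep backup copies.
2. Work in three batches of four, two or three weeks apart. Include the wild-type knock-in in every staining run, plus one known defective allele, and mix deletions with point mutants so that allele type isn't confounded with batch.
3. Use the border assay as an early readout, but don't drop alleles because it looks normal. Strong Hedgehog signalling can mask defects that show up in cos2 or activated Fu clones. If you must trim, choose the clone assay that best tests each allele's hypothesis and report the other as untested. Don't merge the two by expressing Fu only in cos2 clones. Without Cos2, activated Fu still stimulates wild-type Ci but can leave alleles missing Fu phosphorylation sites unchanged or even inhibit them, including deletions that respond well with Cos2 present. How widely this holds is uncertain, so check each allele with Cos2 present before calling it unresponsive.
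4. Standardise the inputs. Fix the heat shock, larval age, ci copy number and imaging settings, and aliquot enough of one antibody lot for the whole series.
5. Automate measurement in Fiji or CellProfiler. Draw the pouch and boundary by hand, segment clones on their marker rather than on ptc-lacZ, and exclude the endogenous stripe. Validate against about twenty discs you've already outlined, then review the overlays blind.
6. Check whether you need fifteen discs. Subsample your old data to see if eight to ten, drawn from two independent crosses, give the same conclusions. Treat discs as the units rather than clones, and fix the number beforehand.

Normalise to the wild-type control from the same run, because an allele's own border stripe may be altered. For any close comparison that matters to the paper, repeat those alleles side by side, ideally with a second independent line.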